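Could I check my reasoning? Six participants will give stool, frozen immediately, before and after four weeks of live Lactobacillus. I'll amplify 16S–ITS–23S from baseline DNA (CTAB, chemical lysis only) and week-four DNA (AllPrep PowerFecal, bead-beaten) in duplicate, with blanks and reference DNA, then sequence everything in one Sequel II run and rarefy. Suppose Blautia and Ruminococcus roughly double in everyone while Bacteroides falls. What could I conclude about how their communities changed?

The first thing I notice is that only the week-four samples are bead-beaten. Blautia and Ruminococcus have thick Gram-positive walls that chemical lysis opens poorly, whereas Bacteroides gives up its DNA easily. Adding beads should therefore recover more DNA from the first two, and because sequencing measures proportions, Bacteroides will fall even if its numbers haven't moved. That is exactly your pattern, and a twofold difference is well within what extraction can cause.

Would seeing it in all six people help? Unfortunately, all six undergo the same change of method, so an artefact would be consistent too. Duplicates reproduce the bias, blanks check contamination, and reference DNA never has to be released from a cell. The shared run and rarefaction come too late to correct anything.

So you couldn't conclude that their communities had changed at all. There might be a real shift underneath, but time point and extraction method coincide completely, and no analysis can separate them.

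I'd extract both time points with the bead-beating PowerFecal protocol, keeping each person's pair in the same batch, including a whole-cell mock community and checking that the DNA remains long enough for your amplicon. If the baseline DNA is already made, go back to the frozen stool. If none remains, extract the week-four stool by the same CTAB method, which gives a fair comparison, although it under-represents the tougher organisms.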